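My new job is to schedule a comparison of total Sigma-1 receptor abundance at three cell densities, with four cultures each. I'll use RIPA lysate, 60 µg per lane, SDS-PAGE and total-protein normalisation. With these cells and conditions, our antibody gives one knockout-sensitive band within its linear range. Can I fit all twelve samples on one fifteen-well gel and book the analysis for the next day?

The timetable depends on one antibody telling me what is receptor, with no pilot. Such trust fails when a marker moves somewhere its validation never reached, as when ganglion cell markers also stain cone precursors in mutant retinal organoids. This very lysate and load can give a strong top band on native gels that remains in knockouts and masquerades as large oligomers, despite a clean denaturing blot.

But that requires a change of format, and I'm making none. My gel is denaturing, and the cells, buffer and load are those in which the band is known to be receptor. Twelve samples and a ladder fit, so I'll book one gel and quantify the single band the following day.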